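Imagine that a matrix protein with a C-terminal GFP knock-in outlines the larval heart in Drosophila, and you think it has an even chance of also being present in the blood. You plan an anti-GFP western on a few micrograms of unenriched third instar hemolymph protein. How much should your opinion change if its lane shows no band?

Let p be the prior probability of circulation, and m the chance of missing a circulating protein. Blanks arise through absence, with probability 1 − p, or through misses, with probability pm. Hence:

P(circulates, given a blank) = pm/(pm + 1 − p).

Misses are common, at a crude estimate half or more. With p = m = 0.5, a one-in-three chance remains.

Estimate your own m as the fraction undetected among several known circulating proteins with matching tags and loads. If that fraction is substantial, withhold judgment and test your protein by another method.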